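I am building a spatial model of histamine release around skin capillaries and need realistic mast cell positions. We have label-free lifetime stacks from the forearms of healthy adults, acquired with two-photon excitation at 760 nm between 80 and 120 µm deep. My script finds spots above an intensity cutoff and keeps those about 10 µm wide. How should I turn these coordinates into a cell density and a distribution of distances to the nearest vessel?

Your coordinates probably omit cells, so repair the list before calculating either quantity. In living dermis, short-lifetime mast cells outshine long-lifetime ones by roughly 2.5 to 2.7 times, opposite to the order in unsensitized cultures. An intensity cutoff therefore removes long-lifetime cells first. That lowers density and also skews distances if the groups occupy different places.

Overlay the collagen second-harmonic channel and mark weak, rounded objects in its gaps. Check granularity and size as well as decay, since macrophages and dendritic cells can have similar lifetimes. Lower your cutoff until the script recovers convincing cells with mean lifetimes above about 1,000 ps, watching for elastin near 1,600 ps.

Next, read their binned counts at each depth. If they supply half the photons your fit needs, reacquire with double the exposure at the same safe power. Test a few fields with still longer exposure and a lower cutoff, and accept the settings once the long-lifetime fraction stops climbing.

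Finally, count each cell once across slices, divide by the dermal volume imaged, and measure vessel distances separately for each lifetime group.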